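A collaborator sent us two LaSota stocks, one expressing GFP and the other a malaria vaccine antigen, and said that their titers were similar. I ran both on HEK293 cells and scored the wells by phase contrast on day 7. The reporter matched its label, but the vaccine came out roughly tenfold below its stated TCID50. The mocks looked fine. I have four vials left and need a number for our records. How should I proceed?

The natural first move is to thaw another vial and repeat on HEK293, since the reporter seems to validate the assay. That could simply reproduce the error. A vaccine construct may leave only isolated rounded cells in this line while a GFP vector reads adequately. Eight overlooked wells in an eight-replicate, tenfold series would explain your entire gap. Avoid DF-1 too, as infection there may be invisible.

Seed adherent Vero at 15,000 cells per well in 100 µL of serum-free VP-SFM with glutamine. The following day, swap in 100 µL of each dilution with 1 µg/mL TPCK-trypsin, and give mocks equal trypsin. Hold at 37°C and look on days 4 and 7 for aggregates or torn monolayers absent from mocks. Learn the appearance from concentrated wells of the vaccine itself, because its aggregates may be smaller than the reporter's.

Few constructs have been examined this way, so run triplicate Vero and HEK293 plates from one vial. If Vero reads clearly and higher, with healthy mocks, record that titer. If both remain low, investigate the stock.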